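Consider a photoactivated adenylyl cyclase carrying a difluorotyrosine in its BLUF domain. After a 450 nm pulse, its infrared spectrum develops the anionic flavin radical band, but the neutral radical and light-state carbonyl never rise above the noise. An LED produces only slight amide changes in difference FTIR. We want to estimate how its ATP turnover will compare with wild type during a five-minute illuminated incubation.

Most people would scale activity to band height and predict almost none. But molecules activate at rate ΦσI (yield × cross-section × photon flux) and recover at 1/τ. Balancing ΦσI(1 − f) = f/τ gives the lit fraction f = ΦσI/(ΦσI + 1/τ), so long lifetimes can offset tiny yields. FTIR measures f(light) − f(dark), which omits pre-activated protein. Neither signal fixes turnover, though how often they mislead is unknown. Therefore, check for a small visible red shift under sustained light, and measure ATP-dependent rates in darkness and continuous light alongside wild type.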